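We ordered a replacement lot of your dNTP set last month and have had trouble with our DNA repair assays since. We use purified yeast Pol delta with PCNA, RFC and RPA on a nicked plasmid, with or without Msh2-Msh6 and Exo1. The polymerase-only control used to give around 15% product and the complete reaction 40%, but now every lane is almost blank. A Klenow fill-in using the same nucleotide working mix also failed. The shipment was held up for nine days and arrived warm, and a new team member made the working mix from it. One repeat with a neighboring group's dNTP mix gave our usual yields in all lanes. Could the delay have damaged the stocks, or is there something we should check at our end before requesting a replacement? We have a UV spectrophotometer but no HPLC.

The nucleotides are almost certainly the problem, given the failed Klenow reaction and the rescue with your neighbors' mix, but I would suspect the working mix before the stocks. dNTPs in slightly alkaline solution generally tolerate nine days at ambient temperature, and near-total failure better fits an omitted nucleotide or a dilution error. Prolonged high heat could still have damaged them.

These checks should take an afternoon:

1. Review how the mix was made. Look for a missed or duplicated tube, a mM versus µM slip, NTPs picked up by mistake, or a diluent with substantial EDTA.

2. Have someone else make a fresh mix. From 100 mM stocks, 10 µL of each plus 60 µL of nuclease-free water gives 10 mM each. Thaw and mix the stocks fully first.

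3. Read the absorbance of both mixes. A 1:1,000 dilution of 10 mM each should give an A260 of about 0.4 in a 1 cm cell. Stocks at 100 mM diluted 1:2,000 at neutral pH should read about 0.76 for dATP at 259 nm, 0.69 for dGTP at 253 nm, 0.46 for dCTP at 271 nm and 0.48 for dTTP at 267 nm. UV reveals dilution errors but cannot detect triphosphate hydrolysis, because the breakdown products absorb the same way.

4. Run the deciding test, a Klenow fill-in comparing the suspect, fresh and borrowed mixes at equal concentrations on a template requiring all four bases. Include a lane with suspect and borrowed mixes together, where failure would indicate an inhibitor.

If the fresh mix works, discard the old one, confirm your usual 15% and 40% yields, and store small aliquots at -20 °C.

If it also fails, request a replacement, sending us the lot number, shipping dates and gel image. You do not need HPLC evidence. Swapping in your neighbors' individual dNTPs, if available, would identify a single bad tube, and their mix can keep your assays running meanwhile.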